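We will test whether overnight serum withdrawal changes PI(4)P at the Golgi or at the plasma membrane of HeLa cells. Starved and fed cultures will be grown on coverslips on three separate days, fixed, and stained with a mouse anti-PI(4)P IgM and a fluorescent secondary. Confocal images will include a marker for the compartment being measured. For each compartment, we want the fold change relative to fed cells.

Coverslips from each culture will be divided between two established protocols, with digitonin permeabilization for the Golgi and saponin for the plasma membrane.

Such a division is wasteful when the stain is recombinant SNAP-P4C. After warm paraformaldehyde and glutaraldehyde fixation, that probe reveals both pools, along with endosomes, in 0.5% saponin on ice. Our reagent, however, is an antibody, which largely misses one pool under either detergent. Two preparations are therefore appropriate.

Within each protocol, starved and fed cells will be stained together and imaged at identical settings. We will draw masks from the marker channel, subtract background, and average the mean intensities across cells. Each day's starved value will be divided by its fed value, giving three independent fold changes per compartment.

To check specificity, additional coverslips will receive 100 nM inhibitor for 30 minutes before fixation. GSK-A1 should reduce plasma membrane staining, and PI4KIIIβ-IN-10 should reduce Golgi staining. The compartments will be reported separately, since their measurements come from different cells prepared in different ways.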